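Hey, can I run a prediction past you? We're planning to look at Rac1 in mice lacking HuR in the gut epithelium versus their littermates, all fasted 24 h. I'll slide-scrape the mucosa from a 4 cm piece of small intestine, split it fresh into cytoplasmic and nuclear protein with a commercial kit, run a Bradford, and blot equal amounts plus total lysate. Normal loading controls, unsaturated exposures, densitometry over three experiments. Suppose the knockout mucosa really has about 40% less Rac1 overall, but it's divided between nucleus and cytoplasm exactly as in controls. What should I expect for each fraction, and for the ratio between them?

Rac1 starts in a scrape containing epithelium and some lamina propria, with deep crypts partly left behind. Non-epithelial cells would dilute an epithelial change, but the supposed 40% loss already applies to the mucosa as a whole. Luminal proteases could consume some Rac1, although rinsing and prompt, cold processing with inhibitors should keep that small.

At lysis, soluble Rac1 enters the cytoplasmic extract, along with much of the membrane-bound pool if the kit uses detergent. Some nuclear Rac1 may leak out, while unbroken cells and brush-border fragments may carry cytoplasmic Rac1 into the nuclear pellet. Some also stays in the final insoluble residue. These transfers can substantially distort the absolute nuclear share, but they are roughly proportional to the Rac1 present, so each knockout fraction still receives 0.6 times the control amount. Erasing the nuclear decrease would take about 1.7 times greater relative recovery in knockouts. Altered mucosal architecture could have a modest effect, but a difference that large is unlikely with fresh tissue processed side by side, and tubulin and lamin B blots across both fractions should reveal gross mixing.

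Finally, the Bradford assay and equal loading convert the amounts to Rac1 per microgram of each fraction. This overrepresents the nucleus, which supplies less protein, and it removes differences in scrape yield. Rac1 is too minor a protein to affect that denominator, so the same scaling applies to both genotypes provided their bulk protein partitions similarly.

The cytoplasmic, nuclear and total Rac1 signals should therefore each be about 60% of the corresponding littermate value after normalisation. The nuclear-to-cytoplasmic ratio should be unchanged, giving a knockout-to-control ratio of ratios near 1, with more scatter in the fainter nuclear band. A weaker nuclear band alone would thus reflect lower abundance and would not indicate altered transport.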